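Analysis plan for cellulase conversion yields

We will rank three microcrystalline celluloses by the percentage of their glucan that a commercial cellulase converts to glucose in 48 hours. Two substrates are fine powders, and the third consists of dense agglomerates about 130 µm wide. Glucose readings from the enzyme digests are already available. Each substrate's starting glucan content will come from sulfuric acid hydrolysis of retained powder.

The customary one-hour swell may leave the agglomerated substrate partly undissolved, understating its glucan and inflating its apparent conversion. We will therefore ball-mill and dry an analytical portion, then swell it in 72% acid for four hours at room temperature before dilution and autoclaving. Because this duration is provisional, parallel one-hour portions will test whether longer swelling adds glucose without costing xylose or mannose. Conversion will equal 100 × 0.90 × enzymatically released glucose mass ÷ starting glucan mass. Glucan will be based on weighed dry powder, with unexplained mass reported.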